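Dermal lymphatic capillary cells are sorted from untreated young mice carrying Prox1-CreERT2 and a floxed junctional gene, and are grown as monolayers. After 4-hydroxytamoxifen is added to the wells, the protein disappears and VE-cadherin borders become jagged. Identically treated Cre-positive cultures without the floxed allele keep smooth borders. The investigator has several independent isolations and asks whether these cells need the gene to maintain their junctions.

1. When can this driver give a misleading capillary phenotype?

It can do so in animals whose collectors are badly damaged, since capillaries draining into them may develop disordered buttons secondarily.

2. Could that have happened here?

No. Deletion took place in the dish, where the cells have no collector to drain into.

3. How should the investigator proceed?

She should score junction categories blind and compare their fractions between genotypes, treating each isolation as a replicate. A consistent difference shows that these cultured cells require the gene themselves.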